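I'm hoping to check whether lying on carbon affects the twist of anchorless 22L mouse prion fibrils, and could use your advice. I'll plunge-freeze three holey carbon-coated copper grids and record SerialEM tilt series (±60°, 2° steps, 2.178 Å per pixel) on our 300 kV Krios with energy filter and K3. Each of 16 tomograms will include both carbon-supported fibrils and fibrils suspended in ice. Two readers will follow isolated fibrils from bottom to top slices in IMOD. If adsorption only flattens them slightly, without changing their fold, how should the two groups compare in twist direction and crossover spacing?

I'll start with what the carbon does besides supporting the sample. It grips one face of a fibril, with a strength that depends on glow discharge, and it adds background. Strong adhesion could lengthen the stretches where a broad face lies down, making crossovers uneven. But spacing reflects the small rotation between rungs stacked about 4.8 Å apart. Changing its average substantially means untwisting a long, stiff fibril, and reversing it means passing through a completely untwisted state. Slight flattening falls well short of that.

My comparison group is handled too. Blotting shears the suspended fibrils, and the air-water interface can adsorb them, so two similarly distorted groups might agree. That would require considerable deformation of a very stable core, which seems unlikely, and I can check their depth in the ice from the tomograms. The copper bars are remote from the imaged fibrils, and vitrification is too fast to allow much rearrangement.

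Then I wonder about mirroring, since a detector flip or wrong tilt convention can invert a reconstruction. That would reverse every fibril in the volume together. Both groups share each tomogram, so it cannot create or hide a difference between them. It matters only for naming the absolute hand, which needs a reference of known handedness processed identically. I'd keep bottom-to-top tied to the volume's z axis, whichever side the carbon lies on, since physically turning a helix over doesn't change its hand.

I therefore expect the same twist direction in both groups and similar crossover spacing, with overlapping distributions and perhaps a little more scatter or slight lengthening on carbon. I'd compare them within each tomogram, measure over several crossovers where possible, and leave unclear fibrils unassigned. That result would support carbon having no appreciable effect on twist under these conditions.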